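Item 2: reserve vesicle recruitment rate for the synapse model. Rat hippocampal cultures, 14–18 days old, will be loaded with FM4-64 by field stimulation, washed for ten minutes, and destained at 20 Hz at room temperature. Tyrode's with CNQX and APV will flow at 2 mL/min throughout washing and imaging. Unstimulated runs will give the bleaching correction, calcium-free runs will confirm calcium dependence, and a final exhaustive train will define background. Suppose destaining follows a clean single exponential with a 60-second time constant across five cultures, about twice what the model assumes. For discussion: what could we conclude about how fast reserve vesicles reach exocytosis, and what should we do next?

CNQX and APV suppress recurrent activity, so the boutons should follow the imposed train. Ten minutes of washing and continuous flow limit surface background and dye rebinding, while the unstimulated runs cover bleaching. Calcium-free runs tie the loss to calcium-dependent release. Room temperature slows vesicle cycling and could account for much of a twofold gap if the model assumes body temperature, so the comparison must be made at matching temperatures.

FM4-64 itself does more than mark vesicles. It is a cationic amphiphile that sits in the membranes whose fusion is being timed, and it could alter their mechanics and reduce release. Washing clears the surface but deliberately leaves dye in every vesicle being measured. The dye also has to leave the membrane before fluorescence falls, so a brief fusion event may release only part of it, although findings on this differ between labs. Ordinary departitioning over a few seconds would not explain a 60-second time constant, but incomplete loss over repeated rounds of fusion could. Both risks would make recruitment look slower than it is.

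None of the controls provides a dye-free comparison. Perturbed release would still need calcium, and the exhaustive train sets the endpoint without validating the rate. A clean exponential across five cultures shows reproducibility, but does not identify the limiting step. We could conclude that labelled vesicles lose dye with a 60-second time constant under these conditions, but could not yet assign that to normal reserve recruitment.

We should leave the model parameter unchanged and measure first fusions with synaptophysin-pHluorin in bafilomycin, at the same frequency and temperature, comparing FM4-64-loaded cultures with mock-loaded sisters. The rise after the readily releasable pool is spent gives the relevant rate. If both groups give about 60 seconds, adopt that as the room-temperature value. If only the loaded group is slow, the dye is inhibiting release, and if both are faster, destaining is lagging behind fusion. In either of those cases, use the dye-free rate in the model.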